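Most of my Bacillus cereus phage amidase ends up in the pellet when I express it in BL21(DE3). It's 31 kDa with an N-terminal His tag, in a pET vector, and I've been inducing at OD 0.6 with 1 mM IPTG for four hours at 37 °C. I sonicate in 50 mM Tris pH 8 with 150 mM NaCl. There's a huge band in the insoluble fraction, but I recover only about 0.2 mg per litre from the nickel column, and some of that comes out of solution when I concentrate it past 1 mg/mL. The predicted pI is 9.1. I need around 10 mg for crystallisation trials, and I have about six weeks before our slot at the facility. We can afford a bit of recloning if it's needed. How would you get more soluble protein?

Start with colder, slower expression and more salt. The protein is probably aggregating at 37 °C, and basic lysins also tend to stick to DNA and debris in low salt.

- Grow to OD 0.6, cool to 16 to 18 °C, and induce with 0.1 mM IPTG overnight.
- Lyse in 50 mM HEPES pH 7.5, 500 mM NaCl, 10% glycerol, 20 mM imidazole and 0.5 mM TCEP.
- Remove imidazole promptly after elution, ideally by gel filtration, keeping at least 300 mM salt. Before concentrating, screen pH 6 to 7.5 with and without 100 mM arginine/glutamate. Avoid EDTA, as many amidases need zinc.

This week, compare 18, 25 and 37 °C in 50 mL cultures, lyse each in both buffers, and run soluble and pellet fractions. Also wash an existing pellet with 1 M NaCl. If that releases the protein, the buffer is a major culprit, and otherwise you have inclusion bodies. At 2 mg per litre, six to eight litres should cover your losses.

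Order backup constructs now: a cleavable SUMO or MBP fusion, and the catalytic domain alone, with boundaries from AlphaFold. The isolated domain often crystallises more readily, if it answers your question. Switch to these if yields are still poor after two weeks, and scale up by week four. Keep refolding as the last resort.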